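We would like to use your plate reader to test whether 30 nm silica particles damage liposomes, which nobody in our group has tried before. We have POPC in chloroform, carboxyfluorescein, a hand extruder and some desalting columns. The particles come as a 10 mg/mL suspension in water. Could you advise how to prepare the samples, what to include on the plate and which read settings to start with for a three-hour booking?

Prepare the liposomes beforehand. Dry 5 mg POPC, leave under vacuum for two hours, and hydrate in 0.5 mL of 50 mM carboxyfluorescein, 10 mM HEPES, dissolved with NaOH to pH 7.4. Freeze and thaw five times, extrude 21 times through 100 nm pores, and desalt into osmotically matched HEPES saline (roughly 100 mM NaCl).

Use black plates with 200 µL of 25 µM lipid per well. Include triplicates of silica at 1 to 300 µg/mL, matched water additions, 0.1% Triton, buffer blanks, and free dye with and without silica to reveal interference.

Read from the top at 25 °C, with 485 nm excitation and 520 nm emission, setting Triton wells to 80% of full scale. Record ten minutes of baseline, add silica, and immediately read every minute for 90 minutes. Finish with Triton everywhere for each well's maximum.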